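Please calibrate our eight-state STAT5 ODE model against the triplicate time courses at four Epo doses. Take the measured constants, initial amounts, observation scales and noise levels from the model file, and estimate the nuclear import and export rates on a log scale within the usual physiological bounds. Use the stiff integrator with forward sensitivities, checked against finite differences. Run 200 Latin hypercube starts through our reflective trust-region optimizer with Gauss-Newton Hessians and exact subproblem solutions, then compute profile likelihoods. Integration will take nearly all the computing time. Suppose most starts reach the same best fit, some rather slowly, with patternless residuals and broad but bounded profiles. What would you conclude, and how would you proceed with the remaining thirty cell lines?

With only two free parameters, 200 starts cover the plane densely, so if most agree, I doubt a better optimum is hiding elsewhere. Faulty gradients could explain slow runs, but the finite-difference check argues against that. A shallow valley is the likelier cause, since the residual terms that Gauss-Newton omits matter more where curvature is weak. The slow runs still arrive at the same place, so a different Hessian scheme would at best save some integrations, and benchmarking it would use up part of the saving.

Patternless residuals give me no reason to enlarge the model. Provided the profiles cross the confidence threshold inside the physiological bounds, both rates are identifiable, although imprecisely. Those intervals treat everything in the model file as exact, so they are probably somewhat optimistic.

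If another cell line really transports STAT5 differently, would I see it correctly? The difference would have to be large relative to these broad intervals, and the fixed quantities would have to be right for that line. Nothing in the first fit establishes the latter. STAT5 abundance and observation scales can differ between lines and experiments, and with only import and export free, a borrowed value could be absorbed as a change in transport, perhaps without spoiling the residuals. I don't know that the values would be borrowed, but it is easy to do in a batch run.

I would accept this fit as very probably the global optimum and report both rates with their profile intervals, conditional on the fixed inputs. For the remaining thirty lines I would keep the integrator, optimizer, starts and profiling as they are, confirming before launch that each model file holds that line's own initial amounts, scales and noise levels.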